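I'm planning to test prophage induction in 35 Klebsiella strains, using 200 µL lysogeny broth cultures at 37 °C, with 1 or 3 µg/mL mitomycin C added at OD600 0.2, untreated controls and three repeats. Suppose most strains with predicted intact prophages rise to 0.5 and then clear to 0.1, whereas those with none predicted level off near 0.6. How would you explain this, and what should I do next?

I picture myself as a Klebsiella cell at OD600 0.2. Within minutes of mitomycin C arriving, my DNA is being crosslinked and RecA triggers the SOS response. I stop dividing but keep elongating, so absorbance rises. If I carry an inducible prophage, its repressor is cleaved, I assemble particles, and after roughly one to three hours holin and endolysin burst me open.

Could the drug alone do that? Without a prophage, I may well lose the ability to form a colony, but my wall remains and I still scatter light. To take the culture from 0.5 to 0.1, about four fifths of the biomass must disintegrate. The strains without predicted prophages receive the same doses and hold near 0.6, so direct toxicity accounts well for the plateau but poorly for the clearing.

I would therefore read the rise and collapse as prophage induction followed by lysis. Next I would collect supernatants once clearing is complete, filter them at 0.22 µm, and spot dilutions on several strains to look for individual plaques. Sequencing or qPCR of DNase-protected DNA, compared with untreated cultures, would identify which prophages were packaged, including those that lack a susceptible host in the panel.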